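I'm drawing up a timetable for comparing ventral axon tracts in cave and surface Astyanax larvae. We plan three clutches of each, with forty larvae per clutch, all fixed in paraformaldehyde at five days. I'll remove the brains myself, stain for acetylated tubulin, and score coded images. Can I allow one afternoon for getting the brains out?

Biased scoring is the obvious concern, but your coded images take care of that.

The timetable hangs on a small task multiplied by every specimen. Such tasks soon outgrow their slot, and the chance to replace them with a batch treatment may pass at preservation, since cross-linked material probably digests less readily. At the zebrafish estimate of five minutes each, your 240 larvae represent twenty hours. One afternoon would cost you most of your sample.

Zebrafish larvae fixed in 2% trichloroacetic acid and briefly digested with collagenase fall apart when swirled, leaving intact brains. Tubulin stains well, although some antigens and bright-field detail don't survive well. I can only suspect that Astyanax will behave similarly, so schedule a pilot on both forms before fixing the real clutches.

Fix overnight at 4°C in 2% trichloroacetic acid in PBS with 1% Triton X-100. Wash, rock in 1 mg/mL collagenase in PBS for 10, 15 or 20 minutes, wash again and swirl gently. If both forms yield whole brains with continuous tracts, set your timetable and larval numbers from that recovery. Otherwise, reserve three full days for dissection.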